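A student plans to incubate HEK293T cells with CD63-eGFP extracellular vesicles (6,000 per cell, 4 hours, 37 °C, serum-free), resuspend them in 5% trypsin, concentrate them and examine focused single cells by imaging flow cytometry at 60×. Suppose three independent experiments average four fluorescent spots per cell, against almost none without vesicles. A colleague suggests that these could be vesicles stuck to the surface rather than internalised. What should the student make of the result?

Let's follow a vesicle that has only stuck to the outside and ask whether it would reach the camera. It is held largely by proteins and proteoglycans, and although serum-free medium may encourage that sticking, it also leaves no serum inhibitors to blunt the next step. Trypsin does more than suspend the cells: it cuts those attachments, and 5% is ample. Some vesicles could survive through lipid contacts, but they would have to supply most of the spots to overturn our reading. After four hours at 37 °C, with endocytosis working in minutes, that is unlikely.

Could the handling create spots instead? The eGFP on a standard CD63 fusion faces the vesicle lumen, so stripped vesicles stay fluorescent. However, a gentle spin to concentrate cells will barely pellet them, and they have lost much of what they need to reattach. Long trypsin exposure can damage cells, but the no-vesicle cells went through the same starvation, protease, tubes and fluidics and show almost nothing. Autofluorescence therefore cannot explain the signal.

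Now we ask what one spot means. At 60× we cannot resolve several vesicles sharing an endosome, and we miss some outside the focal plane. Acidic compartments also dim eGFP, while plastic may adsorb part of the dose. These effects lower the count, so four spots does not mean that only four of the 6,000 vesicles entered.

We should read the result as uptake, with about four detectable, mostly internal accumulations of vesicle material per cell. The trypsin step already largely answers the colleague's objection. If we want to estimate the remaining surface contribution, we can incubate at 4 °C and trypsinise identically, expecting counts near background. The student can report internalisation, though it does not establish cargo delivery to the cytosol.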